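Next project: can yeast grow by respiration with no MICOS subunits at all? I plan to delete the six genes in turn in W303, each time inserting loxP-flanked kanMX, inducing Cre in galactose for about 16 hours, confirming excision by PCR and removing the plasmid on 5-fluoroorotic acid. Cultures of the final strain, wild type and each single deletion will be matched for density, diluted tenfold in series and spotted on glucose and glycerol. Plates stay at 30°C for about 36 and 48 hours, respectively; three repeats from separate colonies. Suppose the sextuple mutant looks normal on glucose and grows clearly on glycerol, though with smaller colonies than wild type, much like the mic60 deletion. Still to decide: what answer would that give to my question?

Glycerol is non-fermentable, so clear colony growth on it requires a working respiratory chain and functional mitochondrial DNA. Cells unable to respire would grow on glucose but fail to form colonies on glycerol. The glucose plate shows that comparable numbers of viable cells were spotted, which makes the smaller glycerol colonies a sign of slower respiratory growth.

Six rounds of transformation, Cre induction and 5-fluoroorotic acid selection do give opportunities for stray mutations, rearrangements between leftover loxP sites or loss of mitochondrial DNA. Separate colonies of one final strain would share any such change. What matters is which way it would push. Damage of this kind would generally weaken or abolish growth on glycerol, so it would be a serious alternative explanation if the strain failed to grow. Here the strain grows, and damage cannot account for that. To mislead me, construction would have had to introduce a suppressor that rescued an otherwise complete respiratory failure. That is unlikely, since no step demands growth on a non-fermentable carbon source, and the phenotype resembles that of the mic60 single deletion, which already lacks the core subunit and has been through far less handling.

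The resemblance to the mic60 deletion also makes biological sense. Losing Mic60 largely disables the complex, so removing the remaining subunits need not cost much more. Spot tests are too coarse to establish identical growth rates, but they are quite adequate for distinguishing growth from no growth, especially when three repeats agree.

The answer would be yes. W303 yeast can grow by respiration at 30°C without any of the six MICOS subunits. Growth is slower than in wild type and about as good as after losing Mic60 alone, so MICOS helps respiratory growth but is not essential for it.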